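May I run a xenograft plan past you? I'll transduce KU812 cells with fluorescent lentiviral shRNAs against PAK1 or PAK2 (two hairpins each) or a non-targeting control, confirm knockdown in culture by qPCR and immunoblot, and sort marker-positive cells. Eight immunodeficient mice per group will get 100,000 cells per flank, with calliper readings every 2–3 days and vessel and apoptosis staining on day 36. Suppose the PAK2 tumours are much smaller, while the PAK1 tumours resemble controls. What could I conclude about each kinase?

If both PAK2 hairpins give small tumours, an off-target explanation is unlikely. For PAK1, I'd wonder whether expression could recover over 36 days and hide a requirement. But you're injecting sorted cells with confirmed knockdown, so escape would cost time. If a tenth of the cells were poorly silenced and had to build the tumour, they would need over three extra doublings, very roughly a week in vivo. Readings every 2–3 days should show that lag. To hide a large effect, expression would have to recover early in most cells with both hairpins, while the same vector system held well enough to suppress the PAK2 tumours. That is unlikely if the PAK1 curves track the controls throughout.

I'd conclude that PAK2 is needed for efficient KU812 xenograft growth and that endogenous PAK1 cannot make up for its depletion, with your staining indicating whether fewer vessels or more apoptosis accompany the defect. Reducing PAK1 alone, to the level you achieved, has no substantial effect on growth in this model.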